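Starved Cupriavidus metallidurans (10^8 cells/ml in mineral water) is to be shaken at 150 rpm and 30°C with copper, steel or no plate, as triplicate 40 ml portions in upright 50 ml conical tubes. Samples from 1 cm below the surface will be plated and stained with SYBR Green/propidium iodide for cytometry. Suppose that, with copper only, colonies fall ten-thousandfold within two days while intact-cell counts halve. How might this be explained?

My first thought is whether cells are simply leaving the sampled layer. A nearly full upright tube mixes imperfectly, and copper could promote clumping, attachment or lysis, so losses needn't cancel against the steel and no-plate controls. But single cells settle only a few millimetres a day, roughly, even without shaking. More decisively, plating and cytometry use the same sample, so missing cells are missing from both. Settling or disintegration could explain the halving, but I would need 99.99% removal to explain the colonies, and half the intact cells are still there.

What else differs between the two measurements? Copper travels onto the agar with the cells and might continue acting there. However, with about 10^4 colony formers per ml remaining, I would be spreading a small or diluted volume onto a large reservoir of metal-binding nutrients. Dissolved carryover is unlikely to account for a gap of this size, although copper already bound to cells may be part of their injury.

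I am left with about 5 × 10^7 intact cells per ml, of which only around one in 5,000 forms a colony. The likeliest explanation is that dissolved copper disrupts enzymes and causes oxidative injury, stopping growth well before membranes admit propidium iodide. This is a real loss of culturability, consistent with a viable but nonculturable state, although dye exclusion alone cannot distinguish that from death with an intact membrane. I would test recovery after copper chelation, diluting enough to exclude regrowth of the culturable survivors.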